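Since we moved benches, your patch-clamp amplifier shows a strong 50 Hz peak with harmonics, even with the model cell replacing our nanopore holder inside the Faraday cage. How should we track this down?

The likeliest cause is a ground loop or a cage ground lost in the move. Since the hum persists with the model cell, leave that connected and watch the spectrum while changing one thing at a time.

- Check the shielding first. Confirm that the cage, lid and model cell shield connect to signal ground at one point. If the peak changes as your hand approaches the closed cage, suspect a floating shield.
- Look for a loop next. Power the amplifier, digitizer and computer from one strip, disconnect nonessential cables and duplicate signal grounds, then reconnect them individually. Never disconnect protective earth.
- Unplug nearby lamps, chargers and other equipment, since switching off may leave their supplies running. Strong harmonics often come from these, and transformer fields pass through an ordinary cage.
- Route the headstage cable away from mains leads, and remove other cables entering the cage.

Use the same gain and filter settings throughout, and keep each change that helps, as there may be several sources.

If the peak remains, try the minimal setup at the old bench. If it's quiet there, have facilities check the new outlet's earth and nearby wiring. If it hums in both places, send us the spectra, settings and a wiring photo so we can assess the headstage and cable.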